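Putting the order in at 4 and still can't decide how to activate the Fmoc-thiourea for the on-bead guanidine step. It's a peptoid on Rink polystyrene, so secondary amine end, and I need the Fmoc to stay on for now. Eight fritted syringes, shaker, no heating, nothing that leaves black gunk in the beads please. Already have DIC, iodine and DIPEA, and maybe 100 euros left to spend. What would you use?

Order EDC hydrochloride, plus N-ethylmorpholine (NEM) for an iodine fallback; 5 g and a small bottle should fit your budget. EDC works at room temperature, its byproducts wash out, and it's generally better here than DIC.

Per syringe, start with 3 equivalents each of thiourea, EDC and DIPEA at about 0.1 M in dry DCM/DMF. Premix for 10 minutes, shake for four hours, then repeat with fresh reagents. Keep the DIPEA modest and the DMF amine-free to preserve the Fmoc.

Try one syringe first, using chloranil for the secondary amine and a small TFA cleavage for LCMS.

If it stalls, try 3 equivalents of iodine, 30 of NEM and lastly 3 of thiourea in DCM for 30 minutes, provided the side chains tolerate oxidation. Excess NEM helps the coupling and spares Fmoc, whereas the usual tetramethylpiperidine competes with secondary amines. This is morpholino chemistry, so pilot it on your peptoid. Any brown staining should wash out with DMF.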